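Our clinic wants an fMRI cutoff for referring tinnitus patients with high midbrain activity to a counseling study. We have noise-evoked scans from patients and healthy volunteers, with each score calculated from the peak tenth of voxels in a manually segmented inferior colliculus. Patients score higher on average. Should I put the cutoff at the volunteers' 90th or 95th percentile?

Either cutoff presumes that the patients' excess is stable, so test that first. In such a small structure, segmentation decides which few voxels become the score. It can raise patients' scores more than volunteers' scores, and the separation may fade under a common outline.

Have someone segment the scans blind to diagnosis, and also apply an atlas template. Specify beforehand which is primary. Cross both with two rules, taking the top 10% by condition-specific t-statistic or by a single omnibus F-test, and include whole-mask means. Score each as 100 × mean condition coefficient / mean baseline signal in the same voxels.

Using identical participants and statistics, tabulate the group differences with confidence intervals. Concentrate on the outline, which seems to matter most. Under one selection rule, subtract everyone's template score from their manual score and compare those changes between groups. Merely losing significance does not demonstrate an unequal effect.

Finally, recalculate the cutoff for each version and count whose referral changes. If many do, your rule depends on the method. This warning has little evidence behind it so far, and neither outline is proven better. Even consistently high scores might reflect poor sound tolerance.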